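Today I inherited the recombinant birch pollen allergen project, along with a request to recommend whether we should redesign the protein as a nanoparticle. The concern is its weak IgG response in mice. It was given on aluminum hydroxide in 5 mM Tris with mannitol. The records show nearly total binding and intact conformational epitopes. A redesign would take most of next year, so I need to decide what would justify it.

Fully adsorbed protein can still immunize poorly when aluminum hydroxide is formulated with little salt. Mannitol supplies no ions, so our ionic strength is at most about 5 mM, and I cannot yet blame the protein. I will reformulate to a final 140 mM NaCl, verify binding and epitopes, and compare both versions with antigen alone in mice. I need three antigen doses covering a hundredfold range, with equal aluminum in the alum groups. The salt effect is not established across antigens, so those antibody responses will determine whether I recommend redesign.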